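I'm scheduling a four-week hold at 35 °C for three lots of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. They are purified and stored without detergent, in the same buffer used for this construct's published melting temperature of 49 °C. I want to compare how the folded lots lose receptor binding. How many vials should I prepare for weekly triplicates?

Your schedule rests on a borrowed number, which can fail when a plentiful additive favours one protein state. A sterol added to stabilise an ion channel, for example, probably holds it in blocked forms. With your domain, 0.75% CHAPS apparently lowers melting to about 37 °C, requiring a hold near 25 °C, although detergent results are mixed and need checking wherever one is used.

That requires detergent, however, and your lots never meet any. The published value applies, leaving a 14 °C margin. Go ahead with days 0, 7, 14, 21 and 28. Three lots in triplicate need 45 vials, plus your usual frozen references.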